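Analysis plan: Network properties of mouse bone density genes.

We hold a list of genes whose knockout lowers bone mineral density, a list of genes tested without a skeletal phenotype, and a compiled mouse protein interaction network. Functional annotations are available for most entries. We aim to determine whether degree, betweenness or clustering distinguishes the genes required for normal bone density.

The primary comparison will use unaffected genes matched for function. Bone genes are likely to favor particular processes, each with its own connectivity, so uniform or degree-matched sampling could credit the phenotype with properties of those processes.

We will analyze annotated network genes using several dozen broad biological process terms, with ancestors included and electronic and physical-interaction evidence removed. Each control set will begin as a random sample equal in size to the bone set. As genes belong to multiple terms, we will fit all terms jointly, accepting random one-for-one swaps only when they decrease Σₜ(bone countₜ − control countₜ)². Runs will end at zero or 100,000 proposals, with a plateau confirmed. We will generate 1,000 sets independently.

Diagnostics will cover residual distance, terms per gene, overlap between sets and sensitivity to finer terms. Empirical p-values at each quartile will be reported against both matched and uniform controls.

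Only differences remaining after matching will be described as exceeding annotated function, and none will be called causal. Uneven study of individual genes will remain a limitation.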